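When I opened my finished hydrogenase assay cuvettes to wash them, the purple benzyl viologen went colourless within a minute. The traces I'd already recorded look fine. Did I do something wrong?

No, that is exactly what should happen. The purple colour is the reduced benzyl viologen radical, which reacts very quickly with oxygen. Opening the cuvettes let air in and turned it back into the colourless oxidised form. The traces you recorded while they were sealed are unaffected, so use them and carry on as before.

The same reaction gives you a handy leak check. Leave a finished cuvette sealed for a few minutes, and if the colour holds, the seal is doing its job. If it fades while closed, especially from the top down, replace the septum before the next run.

Benzyl viologen is still harmful when colourless, so collect the contents and first rinse as chemical waste.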